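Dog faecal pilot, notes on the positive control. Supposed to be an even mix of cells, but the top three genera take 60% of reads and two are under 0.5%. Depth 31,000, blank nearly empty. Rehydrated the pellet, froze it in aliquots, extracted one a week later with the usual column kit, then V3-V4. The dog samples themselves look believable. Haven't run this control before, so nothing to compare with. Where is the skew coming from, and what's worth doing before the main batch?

My best bet is uneven lysis, especially if the column kit has no bead beating. Depth is ample and the blank argues against contamination. Believable dog profiles don't clear the method, because they can look normal while underrepresenting tough cells.

Check which genera are high and low, since that helps separate the causes.

1. If Gram negatives are high and tough Gram positives low, suspect lysis. Add beating with 0.1 mm beads, starting at three 60 second bursts at about 6 m/s with cooling between, or use a kit such as PowerFecal Pro.

2. If the winners carry many 16S copies, the expectation is partly wrong. Multiply each cell proportion by its copy number and rescale to 100%. In a mix of eight or ten, this could explain much of the 60%, but hardly two genera under 0.5%.

3. If fragile organisms are low, freezing may have burst them, with their DNA lost in any discarded supernatant. If fast growers dominate, consider time spent warm after rehydration. Keep a fresh pellet cold, mix well and extract the whole suspension promptly.

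4. If only the two rare genera are out of line, check for primer mismatches, renamed genera and reads assigned only to family. Mapping to the supplier's reference sequences will recover misassigned reads, while a real mismatch may need different primers.

5. If this is ATCC's 20 strain mix and Bacillus leads, suspect the product. It can give several times the expected Bacillus even with sound methods.

Before the main batch, extract the frozen control, a second supplier's cell mix and two dog samples with and without beating, ideally in triplicate. Include a freshly rehydrated control, a blank and the matching DNA standard. Improvement with beating implicates lysis, a difference between fresh and frozen implicates storage, and a skewed DNA standard implicates PCR or analysis. For PCR bias, try about 25 cycles. If only your original mix stays badly skewed however you treat it, report that and judge the method on the second.

A reasonable target is every member detected, most within about twofold of the adjusted expectation, and close replicates. If a modest, repeatable skew remains, record it and proceed with one fixed protocol and a control in every batch.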